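## The induction medium decides between callus and embryos

In some eggplant genotypes, correctly staged anthers form only callus on standard induction medium (5 mg/L each of 2,4-D and kinetin, 120 g/L sucrose) but form embryos on a low-sucrose zeatin riboside medium. Embryos develop in about a month and seedlings in six weeks, whereas callus takes about two months to emerge. Treating callus as the genotype's limit means discarding a usable line or accepting a slower route.

This holds in related backcross lines of eggplant × *Solanum elaeagnifolium*. It is unproven in other material, so compare media there before scaling up.

## Inducing embryos in callus-only lines

Induce anthers on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Use the whole recipe. A specific effect of zeatin riboside is unproven, and removing 2,4-D or cutting sucrose could explain the switch instead.

Plate the anther length richest in vacuolate microspores, which is 5.5–6 mm in these lines. Clearly undersized or oversized anthers give no embryos.

One workable routine is to chill buds at 4 °C for 24 hours, then hold plated anthers at 35 °C in darkness for eight days. Continue at 25 °C with 16 hours of diffuse light daily, subculturing every 15 days on R medium (4.55 g/L R basal mix, 30 g/L sucrose, 0.1 mg/L kinetin, 8 g/L agar). Move cotyledon-stage embryos to the MS recipe without zeatin riboside.

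## What the switch delivers

Roughly 40–75% of anthers form embryos, depending on genotype, but the share responding at all is similar or lower than on standard medium. Some embryos are albino and many never establish, so expect about one acclimatised plant per four to six anthers. Most plants start haploid, and many later double spontaneously.

If standard medium gives callus from inside the anthers, save it. It can give shoots after another one to two months on the zeatin riboside medium. Switching induction medium gains embryos and time, but a higher final yield of doubled haploids is unproven.

## Choosing a medium for your line

Default to the zeatin riboside medium for callus-only lines. Before scaling up, split staged anthers from the same buds between both media, with identical handling. Score embryos and callus separately at one and two months. Confirm microspore origin of embryo- or callus-derived plants by flow cytometry, checking that any diploids have lost nearly all the donor's marker heterozygosity.

If the new medium gives more microspore-derived embryos, adopt it and scale from your own yield. If it does not, keep the standard medium and regenerate any callus before abandoning the line.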